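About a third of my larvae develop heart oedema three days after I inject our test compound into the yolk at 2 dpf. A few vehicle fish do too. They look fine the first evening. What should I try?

Try a smaller injection and a lower dose first. Oedema in a few vehicle fish suggests that the injection or solvent causes some background damage, and the excess is most likely compound toxicity. Looking fine on the first evening fits, since material in the yolk is absorbed over days and fluid takes time to accumulate.

Aim for about 1 nL, which is a drop 124 micrometres across in mineral oil, and calibrate every needle. Use a fine tip and enter the yolk away from the heart and the broad vein crossing its surface. Keep DMSO as low as solubility allows, ideally at or below 10% of the injected solution, and match its concentration and pH in the controls. Check for crystals too, because precipitation makes dosing uneven.

To separate the causes, split one healthy clutch into uninjected, saline, vehicle, and full, one-third and one-tenth dose groups, with about 30 larvae each. Anaesthetize them all equally, keep the injected volume constant and alternate between groups. Oedema that rises with dose implicates the compound. If vehicle is worse than saline, reduce the solvent, and if saline is worse than uninjected, work on needle size and volume. If uninjected fish swell too, replace the medium and try different parents.

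Keep the larvae in clean E3 at 28.5°C, changed daily, and score them blind each day for oedema, heart rate and circulation. Slow or irregular beating before the swelling suggests a cardiac effect, whereas swelling around the eyes and body with a normal heartbeat suggests a kidney or fluid balance problem. Adding 0.05% phenol red helps you spot leaks and misplaced injections and exclude those fish straight away.

If every effective dose causes oedema, try bath exposure if the compound is soluble and absorbed, or inject at 3 dpf or score earlier if your assay allows. Should it persist, report it as toxicity and analyse affected larvae separately, since poor circulation distorts most other readouts.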